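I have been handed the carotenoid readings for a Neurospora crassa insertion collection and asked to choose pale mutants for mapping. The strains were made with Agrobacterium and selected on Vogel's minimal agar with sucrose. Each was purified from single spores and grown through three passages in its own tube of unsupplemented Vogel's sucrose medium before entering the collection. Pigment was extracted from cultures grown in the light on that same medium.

Colonies on a minimal selection plate can include nutritional mutants, possibly fed by surrounding bacteria and untransformed hyphae, and a pigment screen would concentrate them. That matters when strains have never had to support themselves. Mine were purified and then grew alone through three passages on the very medium used for screening, so an auxotroph would already have dropped out. I have no reason to add nutrient rescue tests. I will rank the strains against the parent, repeat the palest, map their insertions, and confirm the genes by complementation as usual.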